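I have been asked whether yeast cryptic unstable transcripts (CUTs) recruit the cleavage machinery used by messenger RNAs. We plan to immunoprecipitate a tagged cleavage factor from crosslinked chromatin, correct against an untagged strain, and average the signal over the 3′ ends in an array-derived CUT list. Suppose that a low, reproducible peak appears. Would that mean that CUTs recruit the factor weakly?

Nonspecific pull-down is the obvious worry, but the untagged strain addresses that. What bothers me more is reading the behaviour of individuals from the mean of a group that somebody else assembled. When a few members respond strongly and the others do nothing, the mean suggests that everyone responds a little.

Something similar happens when adults search for rewards after a demonstration. Hiding the demonstration seems to make the group forgetful, yet a minority, for unknown reasons, are faithfully copying every choice, failures included.

My copiers would be any stable transcripts on the list, which could recruit the factor well and lend their peak to everything else. For this factor that is only a suspicion. However, roughly one array-defined CUT in five is not confirmed by RNA-seq as accumulating without the nuclease Rrp6, and those entries account for most of the class's apparent 3′ nucleosome depletion. Misclassification is the likely reason.

So I will check membership before interpreting binding. Using replicated, strand-specific RNA-seq from our wild type and its rrp6Δ derivative, I will calculate (mutant + 1)/(wild type + 1) along each entry from normalised coverage. A sustained ratio of about two or more confirms it, while low coverage decides nothing. I will plot binding for confirmed and unconfirmed entries separately, beside protein-coding genes, and consider weak recruitment by CUTs only if the confirmed set keeps the peak.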